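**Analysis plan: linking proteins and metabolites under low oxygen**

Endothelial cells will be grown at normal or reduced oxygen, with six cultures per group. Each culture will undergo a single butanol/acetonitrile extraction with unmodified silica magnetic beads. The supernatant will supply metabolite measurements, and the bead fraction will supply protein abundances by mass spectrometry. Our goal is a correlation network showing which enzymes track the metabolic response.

Most laboratories would digest overnight at room temperature and accept few missed cleavages as proof of success. That criterion overlooks protein remaining on the beads and can select the shallowest proteome, leaving enzymes out of the network.

We will instead shake the beads with heat-stable rapid trypsin (1:25 enzyme:protein) in rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide for 60 minutes at 60 °C. We anticipate roughly a quarter more proteins. As evidence is sparse, four equal-input pilot replicates per method will check identifications, coverage and reproducibility before network construction.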